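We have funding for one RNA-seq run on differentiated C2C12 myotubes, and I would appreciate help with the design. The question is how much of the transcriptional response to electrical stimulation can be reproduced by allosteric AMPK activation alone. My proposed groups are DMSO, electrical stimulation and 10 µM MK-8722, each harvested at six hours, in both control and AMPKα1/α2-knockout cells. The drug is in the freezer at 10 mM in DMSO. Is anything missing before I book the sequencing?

Change the drug concentration before spending that money. Around 10 µM, MK-8722 can reduce mitochondrial ATP production. Contraction also strains energy supply, so the two treatments could resemble each other through shared stress, exaggerating what allosteric activation reproduces. Your knockouts would lose the direct and AMP-mediated responses alike.

1. Run a six-hour pilot in your differentiation medium, covering 0.1 to 10 µM in roughly threefold steps. Include vehicle and a phenformin stress control.
2. Blot phospho-ACC, phospho-raptor and AMPK phospho-Thr172. Sequence the lowest dose with robust substrate phosphorylation and nearly basal Thr172. Extra Thr172 signal is grounds for suspicion, though it does not prove stress.
3. Check oxygen consumption at that dose after six hours. Existing guidance comes from short signalling and respiration measurements, and may not carry over to transcription.

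If a pilot is impossible, use 1 µM. Mix 5 µL of your stock with 45 µL of DMSO, then add 1 µL of this per millilitre of medium. Match the resulting 0.1% DMSO in every group, including the stimulated cells.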